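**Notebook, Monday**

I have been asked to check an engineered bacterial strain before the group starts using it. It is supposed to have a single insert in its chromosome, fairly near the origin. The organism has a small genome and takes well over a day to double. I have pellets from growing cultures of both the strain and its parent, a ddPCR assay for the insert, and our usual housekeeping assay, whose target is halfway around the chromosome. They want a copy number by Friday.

Most people would start by dividing insert by housekeeping gene, trusting slow growth to keep the two equally abundant. But these cells may also replicate slowly, leaving many chromosomes partly copied. One origin-proximal insert could read around 1.5 against a terminus gene, and I might wrongly suspect retained plasmid. A fork speed borrowed from E. coli cannot settle that.

I need a single-copy reference within about 10 kb of the insert, outside the homology arms and absent from the vector. I will duplex it with the insert, calculate λ = −ln(negative droplets/total droplets) for each, and report λ_insert/λ_neighbor.

Replicate parent cultures at the same growth stage will give me native site/neighbor as my baseline, provisionally 1.0–1.2. I will also measure neighbor/housekeeping in both strains. The evidence for how large this bias gets is thin, so I want my own figure.

If the local ratio matches the baseline and both strains show similar positional bias, I will call one copy and confirm by PCR across the locus. If it stays higher, I will test for backbone and extra insertions.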